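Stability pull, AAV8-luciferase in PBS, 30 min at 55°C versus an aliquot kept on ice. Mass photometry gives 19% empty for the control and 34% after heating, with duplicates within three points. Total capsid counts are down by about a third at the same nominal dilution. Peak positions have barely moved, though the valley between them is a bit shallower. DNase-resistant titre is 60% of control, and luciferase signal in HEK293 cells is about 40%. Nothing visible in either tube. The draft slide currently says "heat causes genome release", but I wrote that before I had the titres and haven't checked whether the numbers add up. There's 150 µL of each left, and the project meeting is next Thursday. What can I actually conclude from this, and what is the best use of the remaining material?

You can conclude that heating costs you full capsids and potency, but you haven't shown genome release. Per 100 control particles, you go from 81 full and 19 empty to about 44 full and 23 empty. Full capsids fall to 54% of control, matching the 60% titre, but empties barely rise, so preferential loss of fulls could explain most of the 34%. Rupture, aggregation or adsorption could all contribute, and counts are only semiquantitative, especially as heating can change how AAV8 sticks to glass. Activity per protected genome is about two thirds of control, which suggests damaged survivors if it replicates.

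I would use the material this way:

- Spend 10 µL of each on titres with and without DNase, plus a dye assay for free DNA on unlysed sample. More accessible DNA with total genomes preserved supports release, whereas a lower total suggests physical loss. PCR heating opens capsids, so the untreated sample gives the total.
- Use 20 µL for mass photometry with and without nuclease, since ejected DNA can stay tethered, leaving capsids at full mass until digested. To claim new empties, count undigested samples against spiked pBR322 plasmid on APTES-coated glass, or heat verified empty-free material.
- Take 30 µL for DLS, or compare absorbance or VP bands before and after a low-speed spin, since aggregates can be missed by eye and by mass photometry.
- Use 20 µL to repeat transduction at three matched genome doses in triplicate.

Keep the rest in low-binding tubes at 4°C for repeats. For now, retitle the slide "30 min at 55°C reduces DNase-resistant titre by about 40% and transduction by about 60%", with genome release listed as a possible mechanism.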